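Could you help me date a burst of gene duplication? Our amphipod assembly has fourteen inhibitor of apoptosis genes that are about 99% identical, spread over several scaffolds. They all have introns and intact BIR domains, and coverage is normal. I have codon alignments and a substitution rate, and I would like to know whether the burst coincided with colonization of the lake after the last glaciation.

Most people would convert synonymous divergence straight into years, but that could date the history of a virus. Large integrated DNA viruses can carry such genes, introns and domains included, adding one per insertion.

First align the flanks, extend any shared sequence to its ends, and search the consensus for viral polymerase, capsid and envelope genes. Divide its total nonoverlapping matched length in the assembly by its own length. If it is viral and the answer approaches fourteen, your burst may be repeated insertions. Confirm which genes lie inside it, and date only the remaining host duplications.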